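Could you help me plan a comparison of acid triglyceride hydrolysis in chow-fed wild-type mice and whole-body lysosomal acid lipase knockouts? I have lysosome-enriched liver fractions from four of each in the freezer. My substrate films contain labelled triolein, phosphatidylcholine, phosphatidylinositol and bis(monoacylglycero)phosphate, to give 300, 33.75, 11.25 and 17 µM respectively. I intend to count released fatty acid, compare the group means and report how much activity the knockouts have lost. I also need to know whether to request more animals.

Your direct comparison is suitable. This assay can mislead when phosphatidylcholine is the only emulsifier, because lysosomal acid lipase (LAL) then works poorly while other acid lipases carry on, and knockouts may appear to have lost nothing. Your films already contain two negatively charged phospholipids at concentrations that support LAL, so use them as they are.

1. Confirm lysosomal enrichment in both genotypes by comparing a marker in each fraction with the starting homogenate. Fatty knockout liver can separate badly.
2. Sonicate the films in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin.
3. Prepare aliquots containing 50 µg protein. Match the detergent across tubes, since Triton X-100 depresses the rate.
4. For every mouse, set up tubes with vehicle, 20 µM Lalistat 2 to inhibit LAL, and 20 µM orlistat to inhibit lipases broadly. Include blanks without protein.
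5. Combine equal volumes of sample and substrate, incubate for one hour at 37 °C, and extract and count the fatty acid.
6. Subtract the blanks and convert to nmol per hour per mg protein. Compare the vehicle means as you intended, treating each mouse as one observation, and give a confidence interval for the difference.
7. Report vehicle minus Lalistat as LAL activity, and list the resistant remainder in the same units. Lalistat should hardly change the knockouts, whereas orlistat should remove most activity in both groups.
8. Use the difference between means, Δ, and the standard deviation between mice to plan any further cohort. For 80% power, you need roughly n = 16(SD/Δ)² + 1 per genotype. Allow some margin, because four animals give only a rough SD.

You can read a lower knockout rate in the ordinary way, as activity lost under these assay conditions. There is no reason to reformulate your substrate before starting.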